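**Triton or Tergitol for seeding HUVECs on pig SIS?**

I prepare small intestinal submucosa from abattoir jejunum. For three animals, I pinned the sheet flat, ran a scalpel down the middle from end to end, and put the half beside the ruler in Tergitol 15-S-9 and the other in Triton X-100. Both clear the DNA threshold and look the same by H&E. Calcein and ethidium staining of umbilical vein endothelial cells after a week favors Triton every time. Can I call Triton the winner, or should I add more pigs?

**Accepted answer:** Change the cut before doing either. Lay out a sheet with the serosa removed and look for a smooth zone beside a wrinkled one. Your scalpel may have sent one zone to each detergent. Endothelial survival at a week can be some forty points lower on wrinkled tissue, so a better detergent on that side can lose consistently. H&E and residual DNA will not warn you, and extra pigs would inherit the same problem. Your current gap cannot tell you which detergent leads.

Photograph the zones, cut them apart, and randomly share each between the detergents. Every pig then supplies four groups: smooth Triton, smooth Tergitol, wrinkled Triton and wrinkled Tergitol. At day 7, take the detergent difference within each zone for each pig. Report each zone's average with a confidence interval, counting pigs as n, and pool only if the differences are similar. See whether cell spreading tells the same story.

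That rough regional figure rests on one laboratory's work, so measure it from your own four groups and never subtract it from old data.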